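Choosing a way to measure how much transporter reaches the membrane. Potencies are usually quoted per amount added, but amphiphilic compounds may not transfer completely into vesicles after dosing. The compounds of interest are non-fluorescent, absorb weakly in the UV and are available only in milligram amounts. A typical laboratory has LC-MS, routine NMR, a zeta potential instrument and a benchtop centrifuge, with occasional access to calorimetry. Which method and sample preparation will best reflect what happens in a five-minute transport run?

Use LC-MS after rapidly separating the vesicles on size-exclusion spin columns. This needs only micrograms and no chromophore, and works in a benchtop centrifuge, which won't pellet ordinary 100 to 200 nm vesicles.

Dose exactly as in the transport assay, matching lipid concentration, buffer, stock solvent and concentration, vessel and stirring. At one and five minutes, load about 100 µL onto a buffer-equilibrated Sephadex G-50 column and spin at roughly 700 g for two minutes. Presaturate columns with blank vesicles to improve recovery. Dissolve the eluate in methanol or isopropanol with an internal standard, quantify against standards containing matching lipid and buffer, and measure lipid recovery so you can report transporter per lipid.

Run a vesicle-free control, since aggregates can elute with vesicles. Also analyse an unseparated aliquot and a solvent rinse of the emptied vessel to reveal wall losses.

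Columns can strip off rapidly exchanging compounds. If a second pass lowers the transporter-to-lipid ratio, treat the result as a lower limit, or capture biotinylated vesicles on streptavidin magnetic beads and measure what remains in solution.

Calorimetry is a useful cross-check for soluble compounds, but gives equilibrium partitioning. Zeta potential offers a quick, indirect comparison for charged compounds, while routine NMR needs unrepresentatively high concentrations. Start with one potent and one weak compound near their EC50 values to see whether delivery explains the difference. If your stocks are aqueous, check uptake and transport from DMSO too. Some self-associating amphiphiles transport poorly from plain water, though mostly aqueous stocks can match DMSO, so yours may be unaffected.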